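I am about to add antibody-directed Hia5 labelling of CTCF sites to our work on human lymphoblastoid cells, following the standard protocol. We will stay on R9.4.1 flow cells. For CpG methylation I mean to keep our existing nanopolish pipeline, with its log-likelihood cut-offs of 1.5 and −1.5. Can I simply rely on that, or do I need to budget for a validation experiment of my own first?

The usual move would be Megalodon's all-context model, since it reports both marks, but 6mA added by Hia5 in vitro reduces its single-read CpG calls almost to guesswork. Nanopolish loses little, despite having no model of 6mA. Hia5 on R9.4.1 is the combination for which that tolerance is known, so I need neither a replacement nor a special validation. A different enzyme, labelling density, pore chemistry or caller would need checking against a known reference, with and without label. I will keep my pipeline, allow for slightly lower accuracy, and get 6mA from nanoHiMe.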